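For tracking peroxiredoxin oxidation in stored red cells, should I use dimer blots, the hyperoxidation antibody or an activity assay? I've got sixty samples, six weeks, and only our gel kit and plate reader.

Use non-reducing dimer blots for peroxiredoxin 2. It is abundant in red cells, the dimer fraction needs no loading control, and sixty samples fit on about six gels, leaving time for repeats.

The crucial step is blocking before lysis, because otherwise the protein dimerizes almost instantly. Incubate cells in PBS with 100 mM NEM for 15 minutes at room temperature, lyse with NEM present, and freeze aliquots. Cells already frozen without NEM won't give trustworthy dimer values.

Run about 2 to 5 µg of lysate protein on 12% gels, and divide the dimer (about 44 kDa) by dimer plus monomer (about 22 kDa). Spend the first week checking linearity with fresh and peroxide-treated cells, plus a DTT-reduced lane. Keep each unit's time points together and put a shared reference on every gel. Haemoglobin can react with ECL reagent, so check a blot without primary antibody.

Add the hyperoxidation antibody on a dozen early and late samples, with a positive control made using azide to inhibit catalase before adding peroxide. Hyperoxidized protein runs as a monomer and can pass for reduced, so extend this to all sixty if you see much signal.

I'd skip the activity assay, since catalase and haemoglobin interfere and its reducing system reverses the disulfide you want to measure.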